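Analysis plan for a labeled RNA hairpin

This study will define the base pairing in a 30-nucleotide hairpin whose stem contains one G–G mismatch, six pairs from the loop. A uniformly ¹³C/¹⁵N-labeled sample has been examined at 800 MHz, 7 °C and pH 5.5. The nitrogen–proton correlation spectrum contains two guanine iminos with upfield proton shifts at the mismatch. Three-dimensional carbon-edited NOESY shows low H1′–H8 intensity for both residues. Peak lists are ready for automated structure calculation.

Mismatch peaks will be withheld from automatic calibration. Isotope editing does not remove exchange broadening, so software could mistake an attenuated syn NOE for a long anti distance. Nitrogen correlations likewise detect exposed iminos under these conditions and do not establish two bonds.

The working hypothesis will be a Hoogsteen pair interconverting between syn–anti and anti–syn. The anti base donates its imino to O6 and its amino to N7, while its partner's imino remains unbonded. Linewidths and additional flanking iminos will be examined for signs of exchange.

The primary test will use a synthetic hairpin carrying N1-methylguanosine at one mismatch position to arrest the interconversion. Natural-abundance aromatic HSQC will measure its C8 shift. Acceptance requires a value roughly 4 ppm downfield of anti stem guanines, an H1′–H8 NOE approaching cytosine H5–H6, and loss of the syn imino with little change elsewhere. Because precedent rests on a few short duplexes, widespread imino changes will leave the native geometry unresolved.

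Each orientation will be calculated separately, permitting trans α/γ and C3′-endo at the syn residue, without shortening C1′–C1′. Loop guanines will be assessed independently.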